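A labelled antibody fragment carrying a cell-penetrating peptide sticks even to receptor-negative cells. Unlabelled fragment can displace some of it, possibly from nonspecific contacts, so counting all displaced label as receptor binding overstates specificity.

In oxygenated lake water, BES, an inhibitor of methanogenic microbes, can stimulate methane production, possibly by photosynthetic bacteria, so subtraction understates the methanogens. Both blockers disturb the baseline against which their targets are measured.

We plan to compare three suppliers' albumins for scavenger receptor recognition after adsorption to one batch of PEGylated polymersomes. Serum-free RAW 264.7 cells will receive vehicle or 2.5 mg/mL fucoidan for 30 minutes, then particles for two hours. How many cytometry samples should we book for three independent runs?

The count depends on whether this blocker also shifts its baseline, a bias that replication cannot remove. It does: under these conditions fucoidan raises protein-free polymersome uptake across surface chemistries, through an unknown mechanism. As with BES, stimulation can disguise inhibition, so a recognised albumin could pass as unrecognised. No fixed correction is established, so budget for measuring the rise in every run.

1. Include bare particles, the three coated preparations and cells alone, each with and without fucoidan. Book ten samples per run, or thirty altogether.
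2. Wash the cells to keep bare particles free of serum protein.
3. Subtract matching cell-only backgrounds and divide each fucoidan median by its vehicle median.
4. Judge each albumin's ratio against that run's bare ratio, testing the coating-by-fucoidan interaction on log fluorescence across runs.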